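If an organism is scarce on a filter, was it scarce in the sea? Not necessarily. The smallest marine microbes often slip through standard filters, while larger ones are caught. Analysing the catch more sensitively cannot restore their true share, so microbiologists examine the filtrate too. In general, when capture depends on a trait of the target, good recovery of everything else proves little.

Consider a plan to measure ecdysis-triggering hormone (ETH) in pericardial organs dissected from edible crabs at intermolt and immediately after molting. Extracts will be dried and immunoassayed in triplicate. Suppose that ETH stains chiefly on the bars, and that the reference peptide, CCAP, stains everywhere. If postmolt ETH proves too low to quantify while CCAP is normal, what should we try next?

This plan also relies on a selective capture, with position deciding what is kept. The bars correspond to the small microbes, and the sturdier trunks to the large ones. If the bars stay in the soft animal, a more sensitive assay will merely put a precise number on a false depletion.

That possibility needs testing in edible crabs, but it is established in shore crabs. There, ETH is concentrated in regions that readily break away, particularly around the molt, and their loss can remove about 95% of it. Normal CCAP offers no assurance, because a control for recovery must be located with the target.

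There is no convenient filtrate to collect, so the next step is anatomical. Stain some postmolt organs as whole mounts to see whether the bars are missing, or present with emptied terminals. Trim the bars from some intermolt organs, and see whether ETH falls as far. Then repeat the comparison with verified intact organs from immediately before and after the molt, withholding any percentage for release until completeness is confirmed.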